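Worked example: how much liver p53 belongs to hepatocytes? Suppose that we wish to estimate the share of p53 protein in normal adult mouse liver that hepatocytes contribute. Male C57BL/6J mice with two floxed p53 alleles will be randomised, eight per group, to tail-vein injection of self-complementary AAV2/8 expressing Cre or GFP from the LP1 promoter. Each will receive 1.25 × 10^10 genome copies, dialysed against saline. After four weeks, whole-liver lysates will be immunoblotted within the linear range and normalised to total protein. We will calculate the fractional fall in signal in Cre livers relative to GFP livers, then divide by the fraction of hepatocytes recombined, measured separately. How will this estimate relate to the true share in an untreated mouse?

Let's write the signal as hepatocyte p53 plus p53 from all other liver cells. LP1 confines Cre essentially to hepatocytes, and four weeks is ample for this short-lived protein to disappear after deletion. If hepatocytes supply a share H and we delete the gene in a fraction R of them, the signal falls by H times R. Dividing by R returns H. For illustration, a 42% fall with 70% recombination gives 60%.

Could the vector shift the baseline? Both groups receive it, but that alone would not rescue us, since a selective rise in hepatocyte p53 would inflate their share relative to an untreated mouse. It would need to be substantial, however: even a 20% rise would move a true share of 60% only to about 64%. We are giving a modest dose, roughly 5 × 10^11 genomes per kilogram, of a vector well tolerated by mouse liver, and waiting four weeks. A large, sustained p53 response is unlikely.

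Next, what does the band actually respond to? Resting liver has little p53, so any background at that position matters. In particular, an anti-mouse secondary can detect endogenous IgG heavy chain near 50 kDa. That signal would survive deletion and make the hepatocyte share look too small. If hepatocytes contributed nothing, we would likewise see no fall, so we need to know that the remaining band is p53. This is routine antibody validation, handled with a suitable rabbit primary and p53-null liver, and is no flaw in the design.

With a specific band and recombination measured among hepatocytes as planned, our estimate should approximate the true share in an untreated mouse. Incomplete recombination is already accounted for, and we have no good reason to apply a correction for the vector.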